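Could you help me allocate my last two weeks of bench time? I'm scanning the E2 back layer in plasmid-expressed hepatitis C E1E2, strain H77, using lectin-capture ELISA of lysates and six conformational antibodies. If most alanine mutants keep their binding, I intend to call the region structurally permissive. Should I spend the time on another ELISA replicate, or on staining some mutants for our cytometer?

Choose the cytometer, with matched ELISA wells. In this region, flow cytometry of fixed, permeabilized cells flags far more mutants as globally misfolded than ELISA does, which another identical replicate won't reveal. The cause is unknown, and neither assay is established as more accurate.

Titrate your antibodies on wild type. Split replicate transfections of about ten passing mutants, including buried and conserved ones, between cytometry and ELISA at usual and linear-range dilutions. If dilution reconciles the calls, adopt it. If disagreement remains, retest the region both ways, report each format by name and drop "permissive" until stability or functional data support it.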